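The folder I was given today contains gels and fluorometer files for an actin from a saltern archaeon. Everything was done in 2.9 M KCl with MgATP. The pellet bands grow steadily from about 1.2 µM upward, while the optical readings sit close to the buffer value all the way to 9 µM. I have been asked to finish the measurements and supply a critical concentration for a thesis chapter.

Data like these can arise because the centrifuge collects polymer that scatters too weakly to register. Short or unstable filaments are a plausible, unproven cause. Fitting the existing readings would only fit noise, and repeating them unchanged is unlikely to help.

What I need is crowding to encourage bundles. I will set up 9 µM protein and 3 mM MgATP with 17.6% PEG 8000, next to an uncrowded tube, with ADP and buffer-only versions of each. Support for this amount is limited to one actin, so I may have to change it to get a strong ATP response over a quiet ADP control. I will also make sure the KCl stays dissolved.

The full series, with several points under 1.2 µM, will then stand for three hours at 37 °C. I will record 315 nm light at right angles, check later for further growth, and deduct PEG blanks. Fitting I = b + m·max(0, C − Cc) to intensity versus total protein C locates the threshold, Cc. The chapter should give that and the PEG-free pellet plot's x-intercept as apparent values, since crowding could separate them.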